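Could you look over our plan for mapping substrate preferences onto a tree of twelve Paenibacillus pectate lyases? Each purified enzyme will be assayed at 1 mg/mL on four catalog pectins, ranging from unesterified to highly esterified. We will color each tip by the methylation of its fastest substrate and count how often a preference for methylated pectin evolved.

Those colors could reflect pectin size. Many Paenibacillus lyases run faster on lower-molecular-weight products, sometimes enough to overturn the order expected from methylation. Concentration matters too: Km can vary over tenfold between pectins while Vmax varies less than twofold, so preferences fade as substrate rises.

Expand to roughly fifteen pectins, leaving out rhamnogalacturonans, and measure their size, methylation, acetylation and galacturonic acid content. Screen every enzyme at 0.1 and 2 mg/mL on polygalacturonic acid, a methylated pectin and a sonicated portion verified to be shorter but equally methylated.

Next, assay the panel at 0.5 mg/mL. For each enzyme, regress rate on standardized molecular weight, methylation, methylation squared, acetylation and galacturonic acid. Make sure size and methylation are not tightly linked, and repeat the fit with each pectin omitted.

Finally, run 0.01 to 2 mg/mL curves on three high-molecular-weight pectins around 0, 55 and 80% methylation. Inspect them for inhibition and compare Vmax/Km, adding Km where they saturate. Color a tip when regression and curves agree, state the concentration range, and leave the other tips gray.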